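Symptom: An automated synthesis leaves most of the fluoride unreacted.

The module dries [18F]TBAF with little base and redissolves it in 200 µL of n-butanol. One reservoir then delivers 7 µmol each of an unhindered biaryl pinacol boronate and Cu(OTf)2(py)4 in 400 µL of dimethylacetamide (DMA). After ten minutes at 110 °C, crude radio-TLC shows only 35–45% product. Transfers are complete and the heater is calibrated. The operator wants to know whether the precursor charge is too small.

The copper and boronate share a reservoir. As a result, fluoride never spends time with copper alone, and at this loading that can cut conversion roughly in half. The suspected reason, which has not been proved, is that a copper–fluoride species needs a chance to form. Enlarging the charge leaves the sequence uncorrected and sends more material to purification.

Reconfigure the delivery as follows.

1. Load one reservoir with 7 µmol of copper complex in 100 µL of DMA, and another with 7 µmol of boronate in 300 µL of DMA.
2. Send only the copper into the fluoride solution, once the reactor has cooled from drying.
3. Program a five-minute stir at room temperature. This is the essential change.
4. Deliver the boronate, heat at 110 °C for ten minutes, cool, and quench with 1 mL of water.

Verify the fix by running the old and new programs several times each, since the supporting evidence is slim. Adjust the charge only afterward. Do not expect this change to rescue a sterically hindered precursor.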